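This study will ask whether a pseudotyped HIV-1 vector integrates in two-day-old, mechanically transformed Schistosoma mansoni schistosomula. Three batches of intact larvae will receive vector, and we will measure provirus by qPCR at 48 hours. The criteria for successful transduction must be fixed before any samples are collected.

Suppression by AZT, nevirapine or 118-D-24 will not be required, because these drugs do not detectably lower the signal in such larvae, even though integration occurs in untreated ones.

Each batch will instead be split between active, DNase-treated vector and a matched dose held at 65°C for two hours. Since heating can also block entry, we will additionally sequence junctions, tallying separately those where the long terminal repeat's final CA meets host DNA, the integrase signature. We will declare integration only if those junctions are present and heating brings a clear signal to near background.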